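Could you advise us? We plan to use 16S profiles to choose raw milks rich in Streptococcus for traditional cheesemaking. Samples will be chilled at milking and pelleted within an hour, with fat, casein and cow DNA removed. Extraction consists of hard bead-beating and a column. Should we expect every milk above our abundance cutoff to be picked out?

Growth in transit would be the usual concern, but your quick, cold handling answers it. I would look instead at your reading of low signal as low abundance, because poorly accessible targets give low signals too. Kidney collecting ducts can seem inactive after calcium dye is injected under the organ's capsule, probably because little reaches them.

Your obstacle is probably cell walls that outlast the beads. Streptococcus and Staphylococcus shares, along with Shannon diversity, can come out low despite healthy amplicon yields, so you could reject suitable milk.

Precede beating with two half-hour digestions: lysozyme plus 100 U mutanolysin at 37 °C, then proteinase K at 55 °C. Experience varies between labs, so profile replicate portions both ways. Also run gentle and hard beating on a whole-cell mock with those two genera, Gram-negatives and Corynebacterium. The harder setting may not win, so use the one nearest the known composition.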